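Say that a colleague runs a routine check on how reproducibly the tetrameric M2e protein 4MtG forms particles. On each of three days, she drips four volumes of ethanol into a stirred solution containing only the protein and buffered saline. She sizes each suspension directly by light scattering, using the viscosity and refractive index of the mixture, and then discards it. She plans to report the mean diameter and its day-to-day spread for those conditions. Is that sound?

The usual approach is to attribute the diameter to the protein and solvent conditions, and its flaw is that a crosslinker can also affect size. With 4MtG, the more DTSSP there is during ethanol desolvation, the larger the particles become, so it cannot be treated as merely preserving them. Her vials, however, hold only protein, saline and ethanol from start to finish. There is no crosslinker dose to account for and no addition to postpone. She should report the mean and spread as planned, describing them as measurements of unfixed particles in the ethanol mixture.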